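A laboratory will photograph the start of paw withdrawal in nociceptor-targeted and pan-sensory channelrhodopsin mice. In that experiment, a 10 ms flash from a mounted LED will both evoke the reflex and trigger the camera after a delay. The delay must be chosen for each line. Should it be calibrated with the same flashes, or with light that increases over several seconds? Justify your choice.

Using only abrupt stimuli on two different populations ordinarily calls for caution, since synchronous activation may hide differences between them. Such lines can respond similarly to pulses, yet differ in both typical latency and within-mouse variability under ramps, perhaps through inhibition by touch fibers. A general comparison would therefore require both waveforms.

These mice may well differ in that way, but it cannot affect the camera setting. The quantity needed is the delay after a 10 ms flash, and that flash is the only stimulus the experiment will use. Ramp latency includes the wait for the light to become effective, and answers another question.

Calibrate with the flashes, at the intended intensity. Film at high speed, separate fast from slow responses, and set each line's delay from the cluster to be photographed.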